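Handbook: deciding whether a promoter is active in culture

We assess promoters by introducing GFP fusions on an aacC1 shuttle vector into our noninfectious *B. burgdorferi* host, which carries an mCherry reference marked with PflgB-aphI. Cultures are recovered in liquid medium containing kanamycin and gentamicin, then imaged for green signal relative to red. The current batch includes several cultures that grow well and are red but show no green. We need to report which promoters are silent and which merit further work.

The usual approach combines the standard drug doses and treats whatever grows as transformed, but this host can grow without the vector. PflgB-aphI can raise gentamicin's minimum inhibitory concentration (MIC) from about 20 to 80 µg/mL, above the customary 40. An apparently silent promoter may simply be absent.

1. Gather the actual marked host, a strain lacking both markers, and an aacC1 strain. The host matters most because it is what selection must stop.
2. Prepare twofold gentamicin dilutions, for example 10 to 640 µg/mL final, in at least duplicate. Combine 100 µL of double-strength drug with 100 µL of culture at 20,000 cells/mL so that all wells start alike.
3. Incubate at 34°C in 5% CO2 for at least four days. Examine at least five dark-field views per well, scoring any motile spirochete as growth, since sparse survivors are easily missed.
4. Incubate several more days to reveal slow growth, which turns the medium orange or yellow. The MIC is the lowest concentration remaining red without motile cells.
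5. Select with 200 µg/mL kanamycin and at least 80 µg/mL gentamicin, at or above the host's MIC and well below the resistant control's. Expect aacC1 cells to tolerate several hundred µg/mL. Twice the host's MIC is a reasonable, though unvalidated, allowance for larger inocula and longer incubation.
6. Keep a no-DNA control at equal density throughout selection. If it grows, growth elsewhere does not establish transformation.
7. Passage any cultures recovered at 40 µg/mL at the higher dose beside the host, and confirm every fusion by PCR. Score promoter activity only in confirmed cultures, and repeat the other transformations.

These approximate values rest on limited liquid-culture evidence, and the higher dose is unproven in sequential transformation. Titrate again whenever the background or cassette changes, or when moving to semisolid medium.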